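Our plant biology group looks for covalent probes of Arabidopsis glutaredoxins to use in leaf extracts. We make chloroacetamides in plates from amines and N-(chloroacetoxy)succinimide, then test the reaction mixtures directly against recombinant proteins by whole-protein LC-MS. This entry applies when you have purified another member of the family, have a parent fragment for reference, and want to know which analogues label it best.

A rushed screen can write off a good protein as unmeasurable when the hydroxylamine used to quench the library has destroyed its signal. Success with a sister protein is no protection, so steps 1 and 2 matter most.

1. **Test the new protein.** Using the conditions in step 5, expose it separately to DMSO, hydroxylamine, and quenched and unquenched mock reactions lacking amine. Record absolute intensity, mass and adducts, because normalised spectra hide signal loss.

2. **Choose its treatment.** Quench only if intensity holds. Otherwise work unquenched, provided that mock reaction leaves the protein largely unmodified. Ester adds about 76 Da per acylation. If this background is also unacceptable, use less ester or purified products.

3. **Prepare the plate.** Add 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine to 20 µL of 10 mM amine in DMSO. Reserve DMSO-only and reagent-only wells to measure background. Check conversion by LC-MS at one hour, since failed couplings resemble inactive compounds.

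4. **Keep the stock unquenched.** This leaves it usable for sensitive proteins. For tolerant ones, treat an aliquot immediately before use with the hydroxylamine concentration you checked.

5. **Incubate and measure.** Dilute the nominal 5 mM stock to 50 µM with 0.5–1 µM protein in 25 mM HEPES pH 7.5, 50 mM NaCl. Allow 24 hours at 4 °C for every sample, because labelling depends on time.

6. **Select single adducts.** Require the expected mass and more labelling than 50 µM purified parent. Discard multiple labellers as likely nonspecific. Keep separate rankings for each protein and treatment, since their percentages are not interchangeable.

7. **Verify with pure compound.** Then check selectivity by competitive profiling in leaf extract, as stronger labelling may merely reflect reactivity or lipophilicity.

The evidence for signal loss comes from deubiquitinases, and its frequency in plant proteins is unknown. Step 1 answers the question for your own construct and buffer.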